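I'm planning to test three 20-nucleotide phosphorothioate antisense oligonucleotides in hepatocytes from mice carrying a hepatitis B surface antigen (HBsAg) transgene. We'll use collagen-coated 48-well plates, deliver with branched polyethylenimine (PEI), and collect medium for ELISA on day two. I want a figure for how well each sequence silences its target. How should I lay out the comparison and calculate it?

Each well will receive a dose of particles, and you want the effect of just one of their properties. A particle-free reference lumps that property together with everything else the particles do. This happens in light-based assays for tagged proteins, where delivery particles give some signal even without a tag, possibly by weakly activating the detection enzyme, and buffer blanks miss it. Your sequence is the counterpart of the tag, and suppression by the particle would inflate all three figures.

In hepatoma cells, branched PEI with unmodified 30–40 nucleotide DNA can remove 50–60% of secreted HBsAg without targeting or toxicity. At 20 nucleotides, suppression depends on dose. PEI alone, naked oligonucleotide and plasmid complexes don't reveal it. With your backbone and cells, this remains a suspicion.

To settle it, titrate a non-targeting phosphorothioate 20-mer alongside your candidates at the same PEI-to-DNA mass ratio, and include untreated wells. At each dose, calculate 1 − T/C, where T is the targeting signal and C the non-targeting signal. This assumes that the effects multiply, so report both against untreated too. Finally, check that your best sequence lowers its transcript and works with a different carrier.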